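How much of what an inhibitor abolishes belongs to its intended target? Microbiologists estimate how much of honey's antibacterial action comes from peroxide by destroying the peroxide with catalase. Yet catalase can also weaken a second antibacterial ingredient, methylglyoxal, so peroxide receives too much credit.

Embryologists inject sea urchin eggs with Smad6 mRNA to silence the signal BMP. Slightly too much also suppresses responses to another signal, Nodal, probably through related machinery, and the embryo changes more than BMP loss would explain. In both cases, two effects are booked under one name.

Consider a worked case.

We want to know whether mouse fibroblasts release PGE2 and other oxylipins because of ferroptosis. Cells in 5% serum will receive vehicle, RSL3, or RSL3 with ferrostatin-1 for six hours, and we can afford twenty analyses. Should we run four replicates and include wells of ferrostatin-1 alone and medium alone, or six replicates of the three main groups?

The second design also trusts a blocker to do one thing, so any further action will be counted with the first. Here ferroptosis corresponds to peroxide or BMP, and normal prostaglandin output to methylglyoxal or Nodal. Ferrostatin-1 can reduce that output in healthy fibroblasts, possibly by removing lipid peroxides needed for synthesis. A return to vehicle levels can therefore exaggerate dependence on ferroptosis. Unlike with Smad6, we have no established selective dose to fall back on.

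Choose the first design. Compare RSL3 divided by vehicle with co-treatment divided by ferrostatin-1 alone. A second ratio near one, and clearly below the first, supports dependence, while similar ratios leave it unresolved. Because many oxylipins rise merely when dying cells stop consuming them, claim release only for those exceeding both vehicle and medium alone.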